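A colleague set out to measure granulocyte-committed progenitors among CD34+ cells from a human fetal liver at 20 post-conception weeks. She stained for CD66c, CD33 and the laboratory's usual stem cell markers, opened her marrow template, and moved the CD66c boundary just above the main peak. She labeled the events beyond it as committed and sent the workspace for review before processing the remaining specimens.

The boundary needs redrawing, because placing it above the main peak guarantees a small positive tail. Fetal liver CD34+ cells express CD66c extensively, much like CD33, and that peak may itself be positive.

She should take the threshold from Fc-blocked fetal cells stained with everything except CD66c, then examine CD66c against CD90 and CD49f within CD34+CD38−CD45RA− events for every donor. That overlap must be negligible before anyone depletes with this antibody. Her label should read “CD66c-positive,” with intensity reported alongside frequency. Calling the cells committed would require sorting them and testing their output.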